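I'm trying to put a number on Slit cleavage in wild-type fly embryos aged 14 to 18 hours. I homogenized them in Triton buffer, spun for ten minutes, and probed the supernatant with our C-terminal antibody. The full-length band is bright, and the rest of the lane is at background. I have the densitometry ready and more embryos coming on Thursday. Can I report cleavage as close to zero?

Dividing fragment signal by fragment plus full-length signal assumes comparable recovery and detection. Your spin may have removed the fragment, so you cannot yet report zero.

Labs get conflicting results, for reasons nobody knows: a clear 80 kDa band without collagenase, or very little until digestion uncovers one near 40 kDa. Look at both positions in your samples, then reprobe for the roughly 150 kDa N-terminal fragment, which would demonstrate cutting.

On Thursday, dissociate about 75 embryos in 500 µL of M3 using about six loose Dounce strokes, without twisting or releasing tubulin. Spin (4,000 × g, five minutes) and save the medium. Incubate washed cells in 20 µL of PBS, with or without 2 µL of 10 mg/mL type VII collagenase, for 20 minutes at room temperature. Spin again for seven minutes. Blot the medium, supernatants, lysed cells, and a hot SDS extract of your Triton pellet.

A band unique to digestion points to possible matrix retention, provided collagenase does not create it from soluble Slit. That alone still gives no percentage.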